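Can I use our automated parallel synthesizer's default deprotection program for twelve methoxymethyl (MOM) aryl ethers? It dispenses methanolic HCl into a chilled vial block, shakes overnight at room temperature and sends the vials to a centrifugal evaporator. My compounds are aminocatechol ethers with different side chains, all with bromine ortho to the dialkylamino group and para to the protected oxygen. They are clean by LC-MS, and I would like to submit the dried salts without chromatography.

Change the acid to HBr first. On rings this electron-rich, HCl can strip off bromine or substitute chlorine for it, and evaporation removes neither impurity. Bromine probably leaves reversibly, so a bromide counterion lets the correct halogen return.

Flush chloride from the lines and load free bases in dry methanol. At −60 °C, slowly dose about 4 equivalents of acetyl bromide, off the instrument if necessary. Allow 30 minutes cold and roughly 12 hours at ambient temperature, then dry down to the hydrobromides. Precedent is slim, so check small pilot vials by LC-MS.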